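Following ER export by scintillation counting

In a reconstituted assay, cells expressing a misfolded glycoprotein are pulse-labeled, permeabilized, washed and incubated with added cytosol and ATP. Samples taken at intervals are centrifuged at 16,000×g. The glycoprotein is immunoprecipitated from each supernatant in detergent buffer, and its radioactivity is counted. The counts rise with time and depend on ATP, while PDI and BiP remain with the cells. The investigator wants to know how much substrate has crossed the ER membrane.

Counts reach the supernatant both when substrate crosses the membrane and when it leaves inside a budding vesicle. Either route can require cytosol and ATP. Small vesicles do not pellet at 16,000×g, and they carry little PDI or BiP. The immunoprecipitation detergent then opens them, so the counter adds their cargo to the free protein. The measured signal is consequently an upper bound on free substrate released.

Before adding any detergent, reserve part of each supernatant and centrifuge the remainder at 100,000×g for 30 minutes at 4°C. Verify by blotting that ERGIC-53, a vesicle marker, has sedimented and that Hsp90 has not. Expose both supernatants to trypsin, initially 0.3 mg/ml for one hour at 4°C, with and without Triton X-100, and inhibit the protease before immunoprecipitating. Substrate lost only with Triton was enclosed.

For equal cell equivalents, the soluble fraction is the final supernatant counts divided by the sum of those counts and both pellets. The vesicle contribution is poorly characterized and may be minor or dominant, so determine it for each substrate.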